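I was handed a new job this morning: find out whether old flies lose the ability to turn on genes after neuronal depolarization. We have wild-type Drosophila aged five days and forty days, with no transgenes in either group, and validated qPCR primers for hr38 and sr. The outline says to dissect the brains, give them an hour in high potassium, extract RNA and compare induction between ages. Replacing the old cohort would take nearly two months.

What worries me most is that hour. It is a sensible wait after optogenetic or thermogenetic firing, but isolated fly brains turn these genes on more slowly in KCl. The reason is unknown, given that depolarization itself is prompt.

What would it cost me? The cycle shift is log2(fold change). At an hour I should expect only two- to threefold for hr38, or somewhat over one cycle, and about half a cycle for sr. Any age effect would be a fraction of that and could disappear into my scatter. I might call the ages alike simply because neither had had time to respond. I will plan on 90 minutes.

Light stimulation of living flies would give a much bigger signal, but these animals have no channelrhodopsin, so I am staying with potassium.

First, I will make saline with 88 mM KCl and cut NaCl by the amount of KCl added, so that osmolarity stays the same.

Next, I will spend some spare young flies on harvests at 60, 90 and 120 minutes, adding a heat-shock transcript to the assay. The case for 90 is not extensive, and I cannot assume it is the peak. I want the earliest time when the markers clearly beat controls and stress no longer dominates.

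For the real run, each age gets replicate pools in KCl, pools in normal saline for the same duration, and pools lysed straight after dissection. Old brains might tolerate incubation differently, and a time-zero baseline alone would mix that up with induction. Exposure will be continuous, with lysis immediately afterward.

Then I will compare the KCl-versus-saline shift in normalized hr38 between ages, using sr as backup. If even young brains show feeble markers with prominent heat-shock expression, I will suspect an early harvest first. Any age difference will need a second stimulus before I describe it as general.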